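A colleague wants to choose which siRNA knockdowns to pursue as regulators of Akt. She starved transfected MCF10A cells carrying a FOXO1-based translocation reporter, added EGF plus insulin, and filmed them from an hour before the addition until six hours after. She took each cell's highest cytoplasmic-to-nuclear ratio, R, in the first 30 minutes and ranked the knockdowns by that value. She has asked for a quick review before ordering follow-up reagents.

The ranking should be redone using later frames. Under these conditions, the reporter becomes specific for Akt only after about an hour. R rises transiently even when Akt is fully blocked, probably through other kinases, so a knockdown could change her peak without affecting Akt. Baseline subtraction will not help, because the stimulus itself causes the extra rise.

She should take each cell's median R over 90-360 minutes, subtract its median over the 30-60 minutes before stimulation, and rank knockdowns on those scores. Traces of dividing cells should end about 75 minutes before the sharp mitotic drop.

Before ordering, she should confirm the window by pretreating separate wells with vehicle, MK2206 or ipatasertib. At each time, she can divide the population median change from baseline under each drug by that under vehicle. Scoring should start once both fractions stay near zero. A brief early rise in the drug wells is expected and does not by itself indicate failed inhibition. If late traces crowd against a ceiling, she will need a weaker stimulus or a longer movie to separate the knockdowns.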